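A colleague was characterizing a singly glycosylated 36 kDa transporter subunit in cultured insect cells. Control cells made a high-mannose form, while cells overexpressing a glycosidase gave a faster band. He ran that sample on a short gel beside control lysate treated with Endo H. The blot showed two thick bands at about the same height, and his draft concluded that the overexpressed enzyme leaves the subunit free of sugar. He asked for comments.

Repeat the blot with a PNGase F digest of the control between the Endo H digest and the unknown. The present reference still carries one GlcNAc, so matching it cannot establish that the subunit is bare. Although that residue adds only 203 Da, it can produce a visible offset at this protein size, because migration also reflects shape, charge and SDS binding.

Take both digests to completion, adding nonionic detergent before PNGase F to counter the SDS. Use a longer gel and less lysate, since thick bands could hide the offset.

The deciding observation is whether the Endo H product repeatedly sits above the PNGase F product. Support for such resolution is narrow, so it must be demonstrated for this subunit. If the references separate, an unknown level with the lower one supports the draft, and a slightly higher one suggests remaining sugar. If they merge, the draft should say that the gel cannot distinguish extensive trimming from removal. PNGase F's conversion of asparagine to aspartate may also affect migration, so naming any remnant requires mass spectrometry or NMR.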